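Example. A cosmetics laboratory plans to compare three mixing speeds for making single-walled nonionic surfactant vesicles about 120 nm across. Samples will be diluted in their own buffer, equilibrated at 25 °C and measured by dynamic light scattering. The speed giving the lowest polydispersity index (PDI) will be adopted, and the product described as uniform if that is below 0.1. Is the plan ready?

Discussion. Notice that a claim about all the particles will rest on a measurement dominated by some of them. Whenever detection rises steeply with size, the small end of a population can change considerably with little effect on the output.

Faster mixing might create undersized vesicles or micelles while dispersing a few bright clumps. It could then win the comparison despite giving the most varied product.

Block copolymer vesicles show this sort of failure, probably owing to the same uneven weighting. For them, a PDI below 0.1 does not demonstrate uniformity, 0.08 and 0.13 can be in reverse order of true spread, and √PDI is an unreliable width. Surfactant vesicles can only be suspected of behaving likewise, but the plan needs a check before it is ready.

For each speed, examine the product by cryogenic transmission electron microscopy, record any other morphologies, and measure several hundred vesicles. Where possible, also fit the radius distribution from small-angle X-ray scattering, using a suitable bilayer model and allowing for smearing. Choose the speed by radius standard deviation over mean radius, and withhold the word "uniform" until those results support it.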